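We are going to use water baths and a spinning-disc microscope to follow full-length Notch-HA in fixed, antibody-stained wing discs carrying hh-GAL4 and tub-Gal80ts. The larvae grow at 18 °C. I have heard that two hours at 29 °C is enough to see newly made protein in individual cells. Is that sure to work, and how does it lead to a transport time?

Yes, in this system two hours gives detectable Notch in separate cells. Warming relieves Gal80ts repression, so without prior leak, protein age cannot exceed time since warming. Overnight induction therefore mixes widely different ages, whereas two hours limits the spread and catches Notch still in the endoplasmic reticulum (ER). Later appearances elsewhere then measure transport from there.

Confirm that unshifted discs are blank and that pulsed cells, imaged top to bottom, show perinuclear puncta overlapping Calnexin99. Then move pulsed larvae to the 18 °C bath and fix after 0, 1, 2 and 4 hours.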